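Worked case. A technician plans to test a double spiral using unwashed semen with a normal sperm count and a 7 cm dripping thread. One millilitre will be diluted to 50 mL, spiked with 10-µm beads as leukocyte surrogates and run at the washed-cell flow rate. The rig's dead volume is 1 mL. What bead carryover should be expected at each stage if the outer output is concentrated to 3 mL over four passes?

Running dry is not a danger, since the final volume is three times the dead volume.

The difficulty lies in repeating an operation on a fluid that the operation itself can change. If something in the feed hinders separation and is gradually removed, no single efficiency describes all the rounds.

Here the hindrance is probably gel that survives dilution and collects at the inner wall. Initially the bead stream lies outward, and around 85% can follow the normally focused sperm. Performance in buffer therefore gives far too hopeful a forecast for the first pass. Yet raising 0.85 to the fourth power predicts 52% final carryover, and would wrongly condemn the chip.

The first one or two passes chiefly condition the fluid, and the remainder purify it. Expect poor early removal, followed by a fall to roughly 2% or less overall. The technician should complete all four passes, discarding each inner output, count beads and sperm every time, and calculate carryover as c1 × c2 × c3 × c4, using each pass's own retained fraction. If imaging never shows the beads back at the inner wall, the sample needs further dilution or a prewash.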